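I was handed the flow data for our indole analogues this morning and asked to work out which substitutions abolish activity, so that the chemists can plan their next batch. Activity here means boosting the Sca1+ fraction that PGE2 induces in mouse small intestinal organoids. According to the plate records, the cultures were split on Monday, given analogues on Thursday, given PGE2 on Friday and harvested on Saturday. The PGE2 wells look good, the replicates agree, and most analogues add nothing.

Before I blame any substitution, I need to know whether an active analogue could have scored. Monday to Thursday is three days. The spontaneous YAP activity that follows plating lasts about that long, so the analogues arrived as it was fading. Anything that prolongs YAP activity without starting it would have had little to work on.

Do the good PGE2 wells reassure me? They shouldn't, because PGE2 induces Sca1 in older cultures too. Melatonin can potentiate it from Day 1 and do nothing from Day 3. If our analogues behave similarly, I could steer the chemists away from their best molecules.

I will therefore ask for a rerun at the same doses.

1. We will stain untreated organoids for nuclear YAP daily through Day 4, to check when it falls in our hands.
2. We will plate fragments on Day 0 and add analogue or vehicle on Day 1. Melatonin at 500 µM will tell me whether the run can detect enhancement.
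3. On Day 2, we will refresh each treatment with or without 500 nM PGE2, using less if the response saturates.
4. On Day 3, we will measure Sca1+ cells as a percentage of live cells. Controls of the same age will account for the background from splitting.
5. I will calculate (combination − PGE2 alone) − (analogue alone − vehicle) within each biological replicate. Consistently positive values mean a more than additive effect.
6. We will confirm hits by Clu expression and measure death directly, since poorly budding organoids may just be quiescent.
7. For hits and the negatives that would decide the chemistry, we will compare Day 1 and Day 3 addition with equal exposures, measuring active YAP and its targets.

That last step matters because the timing evidence comes from one compound at a high dose, and our analogues may act differently. For today, I will label the flat results "no enhancement from Day 3; early addition untested" and draw no structural conclusions from them.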